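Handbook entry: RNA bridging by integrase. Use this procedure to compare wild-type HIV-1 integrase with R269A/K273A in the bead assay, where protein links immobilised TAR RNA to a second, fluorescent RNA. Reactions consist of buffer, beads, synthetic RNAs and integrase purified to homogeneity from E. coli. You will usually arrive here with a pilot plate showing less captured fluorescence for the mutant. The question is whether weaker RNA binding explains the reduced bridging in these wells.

This mutant needs extra care when it is used to explain events in cells or virions, because the substituted residues bind host INI1/SMARCB1 as well as RNA. Both interactions are impaired, and either could underlie a phenotype. Here the integrase comes from bacteria, which have no INI1, and every other ingredient is defined. Lost INI1 binding cannot affect these wells, so the standard controls are sufficient.

1. Check purity, concentration and the A260/A280 ratio of both preparations. Carried-over nucleic acid can occupy binding sites, and a concentration error can look like a defect.

2. Compare folding by circular dichroism or thermal melting. An unfolded protein would fail to bridge for reasons unrelated to particular RNA contacts.

3. Compare oligomeric state by size-exclusion chromatography, and check catalytic activity. Bridging requires more than one binding site, so altered assembly could reduce it independently. Activity provides another check on the preparation.

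4. Titrate each protein against TAR in the bridging buffer. Keep the salt identical, including that carried in from protein stocks, because RNA binding is sensitive to ionic strength.

5. Measure bridging across a range of protein concentrations with independent preparations. Include wells without protein and wells without immobilised RNA to reveal background and nonspecific sticking.

6. Within the responsive range, calculate relative bridging as (mutant − background)/(wild type − background), and report replicate variation. Saturated wells can hide a real difference.

If the mutant folds and assembles normally but both binds and bridges RNA poorly, conclude that weakened RNA binding explains the bridging defect in this purified system. If assembly also changes, report that as a possible contributor. No INI1 assay is needed for either conclusion.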